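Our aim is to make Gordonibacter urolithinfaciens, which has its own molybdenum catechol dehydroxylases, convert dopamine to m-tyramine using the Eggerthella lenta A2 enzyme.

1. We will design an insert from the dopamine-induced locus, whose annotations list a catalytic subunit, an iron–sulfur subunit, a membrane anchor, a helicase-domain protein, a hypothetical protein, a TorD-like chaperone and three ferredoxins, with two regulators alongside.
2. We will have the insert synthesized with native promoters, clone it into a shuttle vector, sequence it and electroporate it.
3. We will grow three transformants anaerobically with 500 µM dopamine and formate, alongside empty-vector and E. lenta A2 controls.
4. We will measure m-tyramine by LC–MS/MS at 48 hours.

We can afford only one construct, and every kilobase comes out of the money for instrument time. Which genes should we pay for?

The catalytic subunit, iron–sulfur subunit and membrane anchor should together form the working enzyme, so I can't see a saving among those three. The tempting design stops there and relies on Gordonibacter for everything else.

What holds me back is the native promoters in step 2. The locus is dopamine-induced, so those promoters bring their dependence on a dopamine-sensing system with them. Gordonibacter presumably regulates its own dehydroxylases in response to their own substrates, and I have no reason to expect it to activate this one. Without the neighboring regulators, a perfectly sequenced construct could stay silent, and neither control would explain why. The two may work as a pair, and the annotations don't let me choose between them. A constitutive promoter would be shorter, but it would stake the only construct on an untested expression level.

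That leaves six genes, and I have to ask why they are part of a dopamine-induced locus at all. The simplest explanation is that they help make or run this enzyme. TorD-like chaperones often serve one particular subunit, and the ferredoxins could form its own electron supply. Having related enzymes shows that Gordonibacter makes the cofactor, but does not show that its helpers will accept a foreign client. The helicase-domain and hypothetical genes are the most tempting cuts, yet my only argument against them is that I don't know what they do. Their place in the induced cluster is better evidence than their names.

With one construct, the two possible mistakes have very different prices. An unnecessary gene costs some instrument time, while a missing essential one costs the experiment.

So I would pay for the complete cluster and both regulators, eleven genes in all, with the helicase-domain and hypothetical genes included. I would copy the native arrangement unchanged so that every promoter and ribosome binding site is preserved.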